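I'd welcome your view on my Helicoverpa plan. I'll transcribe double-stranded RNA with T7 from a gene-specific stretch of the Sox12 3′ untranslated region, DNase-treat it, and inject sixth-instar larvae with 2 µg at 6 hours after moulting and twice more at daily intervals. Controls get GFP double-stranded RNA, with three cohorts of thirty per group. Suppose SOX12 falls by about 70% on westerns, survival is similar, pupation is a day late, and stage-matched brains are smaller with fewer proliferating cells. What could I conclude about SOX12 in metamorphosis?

My first thought is whether you could be silencing other Sox genes too. That would need stretches of near-identical sequence, roughly 20 bases or longer. The family's similarity lies mainly in the HMG-box coding region, and your gene-specific 3′ untranslated fragment avoids it, so cross-silencing is unlikely. The GFP group covers injection and general responses to double-stranded RNA, the westerns confirm knockdown, and similar survival argues against general sickness. Stage matching also means the smaller brains aren't simply younger. With consistent results across your cohorts, you could conclude that normal SOX12 levels are needed for timely pupation and for normal brain growth and cell proliferation during metamorphosis.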